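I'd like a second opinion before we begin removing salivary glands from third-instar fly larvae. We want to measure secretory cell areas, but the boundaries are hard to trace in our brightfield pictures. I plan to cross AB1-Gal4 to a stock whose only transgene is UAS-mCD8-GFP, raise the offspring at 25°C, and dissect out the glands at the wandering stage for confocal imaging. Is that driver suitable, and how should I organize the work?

Your images will arise from Gal4 switching on a membrane-bound fluorescent protein, which outlines each expressing cell. Any other tissue in which the driver is active will make the same protein.

That extra expression matters when the transgene kills cells. AB1 with UAS-hid leaves no surviving larvae, probably through damage to vital tissues. Your responder carries only mCD8-GFP, however, so other expressing cells will simply turn green, and you will be measuring isolated glands. Go ahead with AB1-Gal4.

Set up the cross on ordinary food at 25°C, keeping larval density similar between vials. Look at a few offspring to confirm that the glands are bright. Collect wandering larvae at a consistent stage, dissect in saline, and trim away any fat body that blocks the view. Mount the glands with spacers so that the coverslip does not flatten the cells.

Acquire stacks from the same region of each gland and trace boundaries using one rule throughout. Average the cell areas within each animal, and treat the larva as your unit of replication.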